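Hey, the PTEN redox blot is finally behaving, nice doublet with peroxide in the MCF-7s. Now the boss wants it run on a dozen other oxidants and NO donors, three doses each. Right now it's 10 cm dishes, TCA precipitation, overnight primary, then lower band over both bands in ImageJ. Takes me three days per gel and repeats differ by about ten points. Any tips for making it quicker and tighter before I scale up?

Check your ratio before scaling up. Nitrosating agents such as S-nitrosocysteine can fade the reduced band without a matching lower band, probably by masking the epitope, so the ratio underestimates oxidation. Your antibody may be unaffected, but peroxide can't tell you that.

For each agent, split untreated and top-dose lysates, remove excess NEM, and incubate with vehicle, 20 mM DTT or 20 mM ascorbate (30 minutes, 25°C, dark). Quench with sample buffer containing 100 mM maleimide. Keep the ratio where the summed bands match the DTT lane at each dose you check. If DTT restores missing signal, report percent loss of reduced PTEN, 100 × (1 − treated/untreated), normalized to total-protein stain. Recovery with DTT alone supports a disulfide, and with ascorbate an S-nitrosothiol.

For speed, I'd move to 6-well or 12-well plates and replace TCA with direct lysis in NEM. That removes pellet washing and redissolving, which are probably costing you both time and precision.

1. Validate the shortcut first. Run untreated and peroxide-treated cells by both methods in triplicate. If direct lysis raises the baseline or shrinks the response, keep TCA and do it in the wells.
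2. Standardize the dosing. Oxidant per cell matters, so fix cell number, volume and timing, and use serum-free, pyruvate-free medium, since pyruvate consumes peroxide. Make stocks fresh and stagger the additions.
3. Rinse quickly with cold PBS containing NEM, then lyse in about 150 µL per well of a 6-well plate, using 2% SDS, 50 mM Tris pH 6.8, 10% glycerol and 40 mM fresh NEM. Leave for 20 minutes at room temperature, sonicate and add dye, with no reductant. A total-protein stain can replace the protein assay.
4. Use 26-well midi gels, which fit your 36 conditions plus controls on two. Check that the doublet still resolves, then try the primary for two hours at room temperature. That should bring it down to a day or a day and a half.
5. Use a fluorescent secondary if you can, or unsaturated camera exposures. In ImageJ, use lane profiles with the same baseline and band-splitting rule throughout.
6. Put vehicle and an aliquot of one big peroxide-treated batch on every gel, and do three independent repeats with shuffled lane order.

To locate your ten-point scatter, run one lysate several times. If those lanes agree, work on the cell handling, and otherwise on the blot and quantification.

NO donors release over anything from seconds to many hours, so match exposure times to their half-lives and include spent donor controls. Also, S-nitrosylation alone won't give the lower band, so a negative donor may still be modifying PTEN. A biotin switch assay would test that.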